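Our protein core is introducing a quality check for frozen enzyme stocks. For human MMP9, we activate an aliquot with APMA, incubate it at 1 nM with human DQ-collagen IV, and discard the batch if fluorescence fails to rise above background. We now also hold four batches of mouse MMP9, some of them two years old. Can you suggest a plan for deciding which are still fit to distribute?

Test the mouse batches on DQ-gelatin, because your collagen check could condemn all four even if they are sound. At 1 nM, human MMP9 digests human collagen IV, whereas active mouse MMP9 is expected to read like background. Start with 1 nM activated mouse enzyme and 25 µg/ml gelatin for 30 minutes. Within the linear dilution range, compare blank-subtracted slopes per nM against a fresh mouse standard. The collagen limitation is only sparsely documented, so try that standard on both substrates, with human enzyme confirming that the collagen works.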